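How long must you wait before calling a cell dead? Plate bacteria that are stressed by making too much fatty acid, and colonies may keep arriving for five days, probably because damaged cells recover at different speeds. Count after one night, as you would for healthy cultures, and your best survivor could rank last.

Or take enzymes that break open bacterial walls. The normal enzyme clears a cloudy suspension promptly. A mutant may show almost nothing for an hour, yet kill just as well by three. Both measurements confuse speed with ability, because the vigorous case decided when to stop.

Let's take that to a farm.

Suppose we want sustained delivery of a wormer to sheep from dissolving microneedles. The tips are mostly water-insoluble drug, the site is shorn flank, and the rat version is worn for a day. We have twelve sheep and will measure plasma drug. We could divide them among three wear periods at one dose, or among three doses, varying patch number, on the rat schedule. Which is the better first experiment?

Notice who chose the stopping time in the second design: the rat. Whenever the new subject is slower, an inherited limit hides what it could eventually do. Our sheep may be the lagging mutant. If its tips are still attached when we pull the patches, every dose group gets next to nothing, and we decide that sheep can't be treated this way. And while a plate can go back in the incubator, a patch can't go back in, so each duration needs its own group.

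Take the first design. In living minipigs, tips packed with poorly soluble drug can require days, although they work in rats and dissolve within hours in excised skin. Limited water is probably why. Sheep need checking, so try 24, 48 and 72 hours. Put used patches under the microscope, assay what's left, and keep sampling blood. Adopt the earliest tolerated removal at which the tips have disappeared, the residue has stopped falling and the drug stays in circulation.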